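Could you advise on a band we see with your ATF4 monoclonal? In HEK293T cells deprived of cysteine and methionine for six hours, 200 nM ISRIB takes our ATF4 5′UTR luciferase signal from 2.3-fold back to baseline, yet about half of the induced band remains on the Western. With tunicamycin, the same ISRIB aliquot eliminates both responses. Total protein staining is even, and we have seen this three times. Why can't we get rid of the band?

The remaining band is most likely real ATF4. Under cysteine/methionine starvation, ISRIB can fully suppress the reporter while only partly reducing the endogenous protein. The band's disappearance with tunicamycin plus ISRIB argues that both the antibody and the drug are working.

The cause is unsettled, but a 2.3-fold induction leaves little range for detecting a residual response. A 5′UTR reporter also mainly measures translational control, whereas endogenous protein reflects mRNA abundance and turnover too. Amino acid deprivation can raise ATF4 mRNA, and slower degradation could add to it. Methionine withdrawal may also limit luciferase synthesis generally, so a baseline reading can conceal continued preferential translation. ISRIB is only partly effective when eIF2α phosphorylation is high.

Report inhibition separately for each readout, as (starved − starved with ISRIB)/(starved − fed), and base claims about ATF4 protein on the blot.

To find the cause, I would repeat the experiment with ATF4 qPCR, a phospho-eIF2α blot (the signal should persist with ISRIB) and a control luciferase lacking the uORFs. Titrate ISRIB to 1 µM to see whether inhibition plateaus, and include a GCN2 inhibitor, such as 1 µM GCN2iB. If only GCN2 inhibition clears the band, the signalling is escaping ISRIB, and shorter or milder starvation may help. Persistently raised mRNA supports a transcript contribution. If neither explains it, compare half-lives with a cycloheximide chase over 0 to 60 minutes. Withdrawing cystine alone is also worth trying if you need a cleaner assay, but compare both readouts again there.

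Should the band resist all of this, ATF4 knockdown will establish whether a comigrating protein contributes. Harvest quickly into SDS buffer without refeeding, as ATF4 turns over fast enough for handling delays to distort the comparison.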